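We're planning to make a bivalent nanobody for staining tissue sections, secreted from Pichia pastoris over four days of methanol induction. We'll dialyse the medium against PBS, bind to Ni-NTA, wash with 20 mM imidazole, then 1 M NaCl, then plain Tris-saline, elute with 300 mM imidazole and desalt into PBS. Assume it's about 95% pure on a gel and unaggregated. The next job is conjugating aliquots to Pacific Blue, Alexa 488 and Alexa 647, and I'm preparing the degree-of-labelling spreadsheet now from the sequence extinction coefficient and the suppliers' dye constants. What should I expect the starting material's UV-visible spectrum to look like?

The polypeptide alone should give a peak near 280 nm, a trough near 250 nm and essentially nothing above 320 nm. The spreadsheet needs that to describe the whole preparation, but a gel says little about small coloured compounds, so I need to consider what else could reach the cuvette.

Scattering should be minor because the protein is unaggregated. Imidazole can contribute ultraviolet absorbance, but good desalting removes most of it, and any yeast glycans would be transparent here. Free riboflavin should largely leave during dialysis and washing.

Four days on methanol, though, commonly leaves Pichia medium yellow, green or brown, and some of that pigment can associate with secreted proteins. Would these steps remove it? Dialysis and desalting only clear what is small and free. Dilute imidazole removes weak nickel binders, and 1 M salt disrupts electrostatic binding while leaving hydrophobic association intact. Pigment stuck to the nanobody could survive everything without producing an extra band.

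That would inflate A280, overstating the protein concentration and making labelling look too low. A tail into the visible would also be counted as dye. Pacific Blue is most vulnerable, since it absorbs relatively weakly near 405 nm, and its net error could go either way. Alexa 488 should suffer less overlap and Alexa 647 very little, although both inherit the A280 error.

I therefore expect, more likely than not, a protein peak near 280 nm sitting on a broad background that declines through 300 to 450 nm, perhaps with a faint yellow tint in concentrated samples. I can't predict its size. Before finalising the spreadsheet, I would scan an unlabelled aliquot taken through mock conjugation and cleanup, and measure its concentration independently, ideally by amino acid analysis. Those values would supply an effective extinction coefficient at 280 nm and a background correction for each dye.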